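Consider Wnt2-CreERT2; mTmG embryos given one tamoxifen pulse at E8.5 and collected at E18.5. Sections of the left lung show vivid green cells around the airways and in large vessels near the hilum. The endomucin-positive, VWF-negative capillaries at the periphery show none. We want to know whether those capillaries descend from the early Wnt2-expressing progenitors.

The usual reading equates no label with no descent, which ignores recombination probability. If N progenitors supply the sampled capillaries and each recombines independently with probability p, the chance that none is marked is (1 − p)^N, roughly exp(−Np). Brightness never enters. Yet p can differ over tenfold between Rosa26 reporters, and reducing Np from 5 to 0.5 raises that chance from under 1% to about 60%. So repeat the trace in R26R-EYFP and mTmG littermates, compare labeled fractions, and search anti-GFP-stained capillaries. With this driver, EYFP recombines more readily and reveals their contribution.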